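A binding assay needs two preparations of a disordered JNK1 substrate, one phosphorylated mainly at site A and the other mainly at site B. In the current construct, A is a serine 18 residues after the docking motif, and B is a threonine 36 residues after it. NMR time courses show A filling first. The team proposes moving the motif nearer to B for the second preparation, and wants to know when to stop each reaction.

Start with a docked kinase sampling a flexible chain. If sites react independently and at constant rates, each obeys dp/dt = k(1 − p), giving p(t) = 1 − exp(−kt).

The fraction carrying only the early phosphate is therefore [1 − exp(−k_fast t)] × exp(−k_slow t). Setting its derivative to zero gives the stopping time, t = ln(1 + r)/k_fast, where r = k_fast/k_slow. The best yield is about 38% for r = 2 and 72% for r = 10.

The second preparation thus requires B to have the larger k. Moving the motif closer will hardly achieve that, because JNK1 rates depend little on distance about 13 to 43 residues downstream. Placing it between the sites would leave A upstream and strongly suppressed, but would also insert a motif into the region being assayed. Instead, if the assay tolerates substitutions, match the flanks and make A threonine and B serine.

Clean reversal is an inference, and results across labs are mixed. Fit both constructs separately, and check independence with single alanine mutants before calculating either stopping time.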